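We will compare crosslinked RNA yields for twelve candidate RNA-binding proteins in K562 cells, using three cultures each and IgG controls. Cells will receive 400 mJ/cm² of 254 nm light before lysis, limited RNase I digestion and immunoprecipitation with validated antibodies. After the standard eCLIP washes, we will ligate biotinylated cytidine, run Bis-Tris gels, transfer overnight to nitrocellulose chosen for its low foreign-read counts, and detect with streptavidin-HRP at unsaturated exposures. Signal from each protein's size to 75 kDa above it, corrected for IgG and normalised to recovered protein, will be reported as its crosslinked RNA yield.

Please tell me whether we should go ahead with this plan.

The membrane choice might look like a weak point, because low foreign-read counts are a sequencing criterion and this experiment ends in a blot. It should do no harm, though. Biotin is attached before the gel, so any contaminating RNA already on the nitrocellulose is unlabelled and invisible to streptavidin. RNA from the sample is different, because ligation labels it whether or not it is crosslinked. Does anything in the plan test the assumption that free RNA passes through this membrane? Foreign-read counts describe what the membrane brings with it, and say nothing about what it catches. IgG cannot stand in either, since each candidate may carry its own load of uncrosslinked RNA through the washes.

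No argument from principle gives the size of that remainder. Limited experimental evidence suggests that retention varies with the product, and that a low-contamination membrane can hold appreciable non-crosslinked RNA. Its share also differs between proteins, so it could distort your comparison even where sequencing profiles would remain usable.

I would proceed only with a matched non-irradiated immunoprecipitation for each of the twelve, transferred beside its irradiated partner. Measure identical windows at one unsaturated exposure, normalise to recovered protein, and report the difference as crosslinked yield. If the unirradiated lane exceeds roughly a fifth of its partner, compare another membrane before ranking that protein.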